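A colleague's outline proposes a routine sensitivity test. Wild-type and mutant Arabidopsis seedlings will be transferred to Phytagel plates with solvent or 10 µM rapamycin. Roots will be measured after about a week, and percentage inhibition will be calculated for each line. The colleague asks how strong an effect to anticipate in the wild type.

Review: Anticipate almost none. Wild-type inhibition ends after one or two days on these plates, and a week's total buries it under recovered growth. Please mark the tips every day and divide each daily increment on drug by that line's increment on solvent for the same day. Keep totals if the inhibition persists. Where the ratio falls and then rises towards 1, present the time course and check that the fall is large and repeatable enough to distinguish lines. If it is, try comparing all lines over the same early days.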